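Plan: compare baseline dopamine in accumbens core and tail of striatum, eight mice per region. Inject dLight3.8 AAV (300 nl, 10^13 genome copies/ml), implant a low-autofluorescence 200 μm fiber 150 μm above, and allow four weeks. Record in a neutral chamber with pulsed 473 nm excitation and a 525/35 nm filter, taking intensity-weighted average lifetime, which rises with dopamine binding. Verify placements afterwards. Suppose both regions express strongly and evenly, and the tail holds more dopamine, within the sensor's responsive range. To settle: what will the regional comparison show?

Let's start with what reaches the detector. We collect a photon-weighted mixture of bound sensor, unbound sensor and background. Doubling expression doubles both sensor contributions without changing their ratio, so brightness largely drops out.

Autofluorescence does not drop out, and it could differ between regions. Suppose, roughly, that it supplies 2% of photons in one region and 4% in the other, with a lifetime 1 ns away from the sensor's. We would get a bias of about 20 ps. If the sensor's working span is several hundred picoseconds, a moderate occupancy difference gives us roughly 50 to 150 ps. To erase or mimic 100 ps, the background shares would have to differ by about ten percentage points. With strong, even expression and a low-autofluorescence fiber, that is unlikely, although background could matter for a very small difference.

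Could anything saturate or run out? Bound sensor is brighter, so the average lifetime flattens at high occupancy, but we are within the responsive range. The sensor also binds some dopamine, yet release and uptake turn over the free pool within seconds, against four weeks of expression. That buffering can blunt transients, but it should barely move the steady level.

We should therefore see a longer baseline lifetime in the tail of striatum than in accumbens core, correctly indicating more dopamine in the tail. The plan works as it stands for that ranking, while converting the gap into a concentration ratio would need a calibration curve.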